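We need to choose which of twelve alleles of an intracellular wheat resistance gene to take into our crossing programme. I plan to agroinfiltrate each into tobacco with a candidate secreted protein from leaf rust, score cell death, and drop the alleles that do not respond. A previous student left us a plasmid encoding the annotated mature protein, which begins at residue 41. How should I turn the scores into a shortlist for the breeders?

First recover the effector's full spliced coding sequence and test several starting points, because every breeding decision currently depends on one doubtful construct. Forty residues is unusually long for a signal peptide. Losing a handful of extra residues can silence the response and make useful alleles look worthless. Simply switching to the complete protein is unsafe too, since some effectors need the peptide removed.

Prepare the complete protein and deletions of 20, 25, 30, 35 and 40 residues in a common vector, adding any different site from a second predictor. For a deletion of k residues, amplify from nucleotide 3k + 1 through the stop and supply a start codon. Test this series with the alleles and without any receptor, including a proven pair as a positive control. Run each allele alone as well.

Shortlist alleles that reproducibly give necrosis with any version, provided neither partner does so alone. Before dropping the others, retest in wheat lines with and without them where practical, as tobacco can miss weak responses. The proposed cuts come from sparse evidence, so treat negatives as provisional.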